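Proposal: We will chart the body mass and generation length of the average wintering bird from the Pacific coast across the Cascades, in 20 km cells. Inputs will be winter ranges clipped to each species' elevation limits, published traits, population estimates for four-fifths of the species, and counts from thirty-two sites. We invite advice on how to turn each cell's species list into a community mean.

Review: In such terrain one would ordinarily fear lowland birds being mapped onto summits, but the elevation clipping deals with that.

The open step involves estimating a per-individual quantity where individuals have mostly not been counted. There are two possible costs. Omitting numbers produces bias in proportion to their association with the trait, while substituting rough numbers produces error of its own. The second cost can easily be the larger.

For wintering birds the first is slight, since neither trait bears much relation to abundance within a site. Dividing populations by range areas would probably put the wrong species in charge of many cells, and would also discard a fifth of your species. Real contrasts between coast and interior could be obscured.

I recommend specifying equal weights, which usually follow abundance-weighted field values no worse, and often better. Retain every species, log-transform both traits, and compute Σt/S, the summed trait values over the number of species. Check the weak link between abundance and traits at your own sites. Validate against Σnt/Σn, where n is the effort-corrected count, giving both R² and slope, as population weights can improve slopes for these two traits. State that such weights will be adopted for a trait only if they improve validation on an identical species set.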